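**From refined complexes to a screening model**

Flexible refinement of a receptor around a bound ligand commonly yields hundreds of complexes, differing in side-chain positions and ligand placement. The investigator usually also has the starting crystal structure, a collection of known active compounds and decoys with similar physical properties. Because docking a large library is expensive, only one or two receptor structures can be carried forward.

The natural first move is to retain only crystal-like poses. Yet library compounds encounter just the vacant site. Inverted poses, or those missing a conserved interaction, sometimes shape the best site, and faithful ones can underperform the original structure.

Instead, group about 25 well-scoring complexes by interaction fingerprint and take every group's leader, singletons included. Benchmark these alongside the crystal for early recovery of actives over decoys. Evidence for this strategy is limited, so validate on separate actives. Fingerprints supply diversity, but only the benchmark can identify a winner.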